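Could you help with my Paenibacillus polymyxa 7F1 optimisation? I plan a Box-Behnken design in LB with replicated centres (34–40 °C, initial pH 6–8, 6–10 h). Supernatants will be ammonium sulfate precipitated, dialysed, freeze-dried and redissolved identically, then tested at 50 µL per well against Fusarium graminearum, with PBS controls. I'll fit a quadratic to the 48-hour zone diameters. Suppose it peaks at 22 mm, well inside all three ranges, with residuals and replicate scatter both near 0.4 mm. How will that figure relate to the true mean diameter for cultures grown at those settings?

The true mean should be close to 22 mm, probably within roughly half a millimetre either way.

A quadratic is only an approximation, so it could misplace or misjudge the peak if the real response had a sharp ridge or a sudden drop. That would usually leave residuals clearly larger than the scatter among your replicate centre cultures. Yours are both about 0.4 mm, so the model fits about as well as the assay can measure. The peak is also well inside all three ranges, where you are interpolating and the centre runs anchor the prediction.

With three to five centre runs, the standard error of the fitted mean in that region is roughly 0.2 mm, giving a 95% interval of about 21.4 to 22.6 mm. Choosing the highest point on the surface adds a little optimism, but very little at this noise level. You can report 22 mm as the predicted mean at those settings, and expect most individual cultures, processed the same way, to give about 21 to 23 mm.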